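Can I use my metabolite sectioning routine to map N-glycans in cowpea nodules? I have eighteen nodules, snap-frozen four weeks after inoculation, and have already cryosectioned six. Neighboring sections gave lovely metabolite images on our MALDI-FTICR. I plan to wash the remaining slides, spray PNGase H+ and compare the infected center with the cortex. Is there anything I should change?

Yes, fix your twelve intact nodules and embed them in paraffin. Prior freezing is fine, but unfixed cryosections may yield no glycans where fixed tissue can yield a couple of dozen. Their glycoproteins may wash off, or the glycans may remain inaccessible.

Give the nodules 24 hours in 10% formalin, rinse for 30 minutes, and process through graded ethanol and xylene into paraffin. Mount 7 µm sections on indium tin oxide slides. Bake at 60°C for an hour, dewax, rehydrate, and steam for 30 minutes in citraconic buffer near pH 3.

Move the slides straight to a desiccator. The customary water exchange would remove acid, and your enzyme works best near pH 2.6. Spray it at about 100 U/mL, incubate in a humid chamber for two hours at 37°C, apply CHCA and image in positive mode.

The evidence against frozen sections is thin and other labs' experience is mixed, so try one of your existing slides alongside a paraffin section. Look for xylosylated and core-fucosylated glycans confined to tissue.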